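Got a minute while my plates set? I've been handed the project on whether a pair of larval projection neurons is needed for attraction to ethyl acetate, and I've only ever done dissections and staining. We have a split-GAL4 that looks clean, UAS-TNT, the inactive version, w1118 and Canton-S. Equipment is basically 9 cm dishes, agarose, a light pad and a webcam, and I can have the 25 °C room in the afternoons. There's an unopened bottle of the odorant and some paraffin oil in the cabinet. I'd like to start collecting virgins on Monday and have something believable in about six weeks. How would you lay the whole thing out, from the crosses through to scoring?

I'd run a two-choice plate assay on five genotypes: split-GAL4 crossed to active TNT, inactive TNT and w1118, plus each TNT stock crossed to w1118. Active TNT without a driver matters because that stock may reduce attraction by itself, even after backcrossing, which the inactive version can't reveal. Keep Canton-S for practice and daily checks.

Collect virgins in week one, then cross about 20 to 10 males, keeping the direction consistent. Check for balancers, since most can't be scored in larvae. Transfer daily at 25 °C and test feeding third instars about four days after laying. Spend week two piloting the four controls with 1:100 to 1:100,000 ethyl acetate in paraffin oil. Driverless active TNT may be fine with this odor, but a good Canton-S response won't tell you that. Before testing silenced larvae, choose the lowest concentration giving all controls a similar preference, around 0.6 or better, because strong odor can mask a deficit. Add a weaker one only if the controls are still clearly and similarly attracted.

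Pour 2% agarose plates and put small caps at opposite edges, one holding 10 µl of odor and one oil. Dilute fresh daily in sealed glass and load at the last moment, as it evaporates quickly. Rinse 20 larvae, place them centrally, close the lid and film for five minutes. Use fresh plates and alternate the odor side. Larvae avoid light, so keep the pad dim and even, ideally under a red filter, and confirm that oil against oil scores near zero.

Score the final frame blind, as odor side minus oil side, divided by all larvae, including those in a 1 cm neutral middle strip. In weeks three to five, collect 15 plates per genotype and dilution, running every genotype each afternoon and using independent crosses. Each plate is one replicate. Use ANOVA with day as a block and Dunnett's comparisons, requiring the silenced group to fall below every control, and limit conclusions to the dilutions tested. Measure crawling speed on the oil plates to exclude a motor problem.

Leave week six for repeats, and stain for TNT to confirm expression in your pair. If attraction survives, try Kir2.1 before calling the neurons dispensable, since TNT spares electrical synapses.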